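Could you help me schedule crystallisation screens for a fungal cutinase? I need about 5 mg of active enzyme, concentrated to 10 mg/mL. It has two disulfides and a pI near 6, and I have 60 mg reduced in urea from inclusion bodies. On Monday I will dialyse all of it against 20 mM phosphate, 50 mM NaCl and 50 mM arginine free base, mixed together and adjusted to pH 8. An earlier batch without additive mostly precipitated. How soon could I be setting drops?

Allow a week, starting with a refolding pilot, because Monday's pH adjustment could cost you the protein for those drops. Arginine base lifts this buffer to around pH 10–10.5, which may itself suppress aggregation.

Set the phosphate to 8.0, add the arginine afterwards (8.71 g/L), and acidify only a portion back to 8. Dialyse a small sample against each, cold and with fresh urea. The benefit is not established for cutinase, so commit the rest according to total activity, assayed at one pH. Try an aliquot in crystallisation sample buffer, then exchange promptly and concentrate.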